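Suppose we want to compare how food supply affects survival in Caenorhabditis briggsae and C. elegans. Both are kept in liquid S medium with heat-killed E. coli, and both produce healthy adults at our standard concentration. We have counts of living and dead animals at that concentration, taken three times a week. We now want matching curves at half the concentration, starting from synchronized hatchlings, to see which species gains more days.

An adult survival curve can contain only animals that first completed development. Food given from hatching therefore decides who enters the curve as well as how long they live.

Let R be the standard ration and T the lowest ration on which nearly all larvae mature. After dilution by a factor d, development is assured only if R/d ≥ T, or d ≤ R/T. Healthy standard cultures establish that R/T is at least 1. Halving requires it to be at least 2, which we have not shown.

For C. elegans on live bacteria, that ratio can run into the tens. Heating appears to destroy essential nutrients, raising T until the ratio can fall below 2. Half rations then produce arrested dauer larvae. Counting them mixes life stages, while discarding them leaves a selected set of escapers. Support for this small margin is limited even in C. elegans, and we cannot assume the same value for C. briggsae.

The inequality leaves two solutions. The simpler is to keep d at 1 throughout growth. Rear both species on R, wash the young adults, and divide them between R and R/2. We then never need to know T.

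The other, needed only for restriction from hatching, is to measure T:

1. Hold heating temperature, duration, storage and worm density constant, because T may depend on them.
2. Give L1s of each species 2, 1, 0.75, 0.5 and 0.25 times R from the actual batch, with parallel live-food cultures.
3. Calculate adults divided by total worms daily for a week. Verify thin, dark, non-pumping larvae as dauers by testing a sample for survival in 1 percent SDS.
4. Select rations at or above the higher of the two species' thresholds, raising R or reducing d as necessary, and then set dates.

Under either solution, verify adulthood before scoring and retest new batches. T does not tell us which ration will prolong adult life.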